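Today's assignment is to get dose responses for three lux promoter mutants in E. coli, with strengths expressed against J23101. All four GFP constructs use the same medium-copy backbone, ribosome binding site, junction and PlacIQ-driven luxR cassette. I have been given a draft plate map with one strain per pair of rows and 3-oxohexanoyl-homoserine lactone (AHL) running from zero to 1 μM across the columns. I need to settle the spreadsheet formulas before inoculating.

The map invites me to divide within each column. That assumes J23101 ignores induction, but AHL can repress it in cells containing LuxR. Even 10 nM to 1 μM can have an effect, so I could inflate each point by a different amount and misjudge the curves' shapes.

I will anchor every formula to the solvent-only J23101 wells. After background subtraction, I will average S = (dF/dt)/OD across exponential growth, with F as GFP fluorescence. My Relative Promoter Units will be S(mutant at each dose)/S(J23101 with solvent).

Should I remove luxR from the reference too? No, because the cassette may reduce expression on this medium-copy plasmid, and I want that burden matched. I will label the reference "LuxR present, AHL absent."

The dosed J23101 wells become a diagnostic, giving the repressed fraction r = 1 − S(AHL)/S(solvent). There is little evidence on how this transfers between setups, and normal growth proves nothing. I will add LuxR-free J23101 and LuxR-containing PlacIQ reporters, each with and without AHL. If both stay level while my reference falls, the repression is specific.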